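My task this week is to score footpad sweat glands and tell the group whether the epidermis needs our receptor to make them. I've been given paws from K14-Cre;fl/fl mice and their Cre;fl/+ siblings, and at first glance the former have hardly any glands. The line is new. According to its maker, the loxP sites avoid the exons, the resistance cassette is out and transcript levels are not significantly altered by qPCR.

Counting these paws won't locate the requirement. Only the glandless mice have two modified copies throughout the body, and modification alone can all but silence a gene. Sparing exons and removing the cassette don't guarantee protein, and neither does qPCR. I'll request fl/fl mice lacking Cre, stain for the receptor when gland buds first form, and count glands later against age-matched controls. If both look normal, I can implicate the K14 lineage. Otherwise, I can attribute only the further loss with Cre to that lineage, and there may be none.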